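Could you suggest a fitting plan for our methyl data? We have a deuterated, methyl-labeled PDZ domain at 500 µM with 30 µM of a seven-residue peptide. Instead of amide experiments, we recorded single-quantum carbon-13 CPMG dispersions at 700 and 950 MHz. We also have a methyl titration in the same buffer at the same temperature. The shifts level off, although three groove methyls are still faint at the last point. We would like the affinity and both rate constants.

Dispersion curves depend on how fast the bound state relaxes as well as on its population, for methyls just as for amides. Your faint peaks, if residual free-bound broadening cannot explain them, suggest exchange among bound conformations, which raises the bound R2. A fit with equal R2 values compensates by lowering the population. Kd can then come out about tenfold too high despite correct shift differences, although the evidence for that size is narrow.

Take Kd from fast-exchanging titration peaks. With total protein P, total peptide L and S = P + L + Kd, fix the bound fraction at pB = [S − √(S² − 4PL)]/(2P).

Fit both fields with the Bloch-McConnell equations, floating separate free and bound R2 values per methyl and field, one |Δω| in ppm per methyl, and a shared kex. Calculate koff = (1 − pB)kex and kon = koff/Kd, then repeat across your Kd and concentration uncertainties.

Run the equal-R2 fit too, and report both off-rates. The constrained model should fit at least as well and assign large bound R2 values to your faint methyls.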